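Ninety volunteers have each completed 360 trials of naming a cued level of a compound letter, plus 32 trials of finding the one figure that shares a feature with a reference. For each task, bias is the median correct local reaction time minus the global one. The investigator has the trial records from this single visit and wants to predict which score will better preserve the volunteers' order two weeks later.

Write a score as X = T + S + E, with independent trait, session state and trial noise having variances t, s and e.

Half-scores share T and S but have double the noise variance, so their correlation is h = (t+s)/(t+s+2e). Full-session reliability is therefore

R = (t+s)/(t+s+e) = 2h/(1+h).

Separate visits share only T, giving

retest r = t/(t+s+e) = [t/(t+s)] × R.

The bracketed term is stability. With unequal reliabilities, replace R with √(R₁R₂).

One visit cannot separate t from s, and extra trials shrink only e. Ranking by h can thus invert the retest order when stability differs, as it does here. Forecast from design instead: about 0.3-0.4 for cued letters, however consistent, and 0.6-0.7 for undirected matching.

Although true R bounds retest, its estimate from 32 trials is too loose to serve as a ceiling. Each half has at most eight trials per median.

Favor matching, but verify its forecast, which has limited support. Repeat the visit, calculate stability = r/√(R₁R₂), and resample volunteers to obtain intervals.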